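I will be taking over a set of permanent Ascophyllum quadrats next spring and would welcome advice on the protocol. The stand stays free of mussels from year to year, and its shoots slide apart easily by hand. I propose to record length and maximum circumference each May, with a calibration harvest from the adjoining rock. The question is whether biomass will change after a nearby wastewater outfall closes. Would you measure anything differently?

I would keep your measurements. The circumstance that would change my advice is mussel settlement, since field experience suggests that it makes maximum circumference read high and, when heavy, makes shoots difficult to separate without snapping. On such shores I would record girth 2–3 cm above the holdfast at every visit. Your stand stays clear of mussels and separates easily, so you can take advantage of the better predictor. Length times maximum circumference squared leaves only about half as much log-scale scatter in harvested plants as the basal version.

Measure each plant from its holdfast to its longest tip, and take the girth of the gathered shoots where it is greatest, keeping tape tension steady. On the adjoining rock, measure a full range of sizes, then harvest, clean and weigh them. Fit log mass against log(length × maximum circumference²).

Each May, back-transform the predictions with a bias correction, add them up and divide by quadrat area. Use those values for your comparison before and after the closure.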